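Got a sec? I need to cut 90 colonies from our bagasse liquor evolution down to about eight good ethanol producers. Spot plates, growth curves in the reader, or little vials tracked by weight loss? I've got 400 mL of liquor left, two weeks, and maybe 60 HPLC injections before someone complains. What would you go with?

I'd use the vials, because CO2 loss tracks ethanol, while plates and growth curves mostly measure tolerance.

In week one, run all 90 once, plus parent and uninoculated controls, with 2 mL each at your evolution's liquor strength. That takes at most about 200 mL. Match the inocula, vent through fine needles and weigh twice daily on an analytical balance, subtracting the blanks' evaporation. Expect about 40 mg lost if 40 g/L sugar ferments.

In week two, run the best 16 and the parent in triplicate at 3 mL, using about 155 mL. Sample them all as the leaders level off. Those 51 injections plus the starting medium fit your allowance, and you can pick eight on rate and ethanol yield. Freeze stocks of all 90 first.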